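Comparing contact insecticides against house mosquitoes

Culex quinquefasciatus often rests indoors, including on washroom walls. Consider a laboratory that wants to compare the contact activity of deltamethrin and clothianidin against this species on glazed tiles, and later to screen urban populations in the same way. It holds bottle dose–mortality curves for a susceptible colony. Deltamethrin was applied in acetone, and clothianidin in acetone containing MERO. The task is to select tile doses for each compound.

The natural approach is to convert both bottle ranges to doses per area, but this is likely to make clothianidin seem inactive. Pyrethroids in plain acetone keep roughly their potency on tiles, so the conversion is reasonable for deltamethrin. Compounds that require MERO can be some 10–200 times weaker. The mechanism is unknown, and switching to glass tiles or adding dispersant should not be relied on as a cure.

The adjuvant level is the first decision. On tiles, clothianidin can be tens of times more potent at 2000 ppm MERO than at 800 ppm, although the difference in bottles is only a few fold. Start at 2000 ppm, verify that Culex tolerates this diluent alone, and use it for every clothianidin dilution. Even then, expect to need around ten times the bottle dose.

Next, search widely. Surface dose is concentration multiplied by volume and divided by area, so 1.125 ml of a 10 mg/ml solution on a 15 × 15 cm tile gives 500 mg/m². Seven successive fivefold dilutions reach about 0.006 mg/m². Let the tiles dry for an hour, expose susceptible adults for half an hour, and count deaths at 24 hours. Place extra doses where mortality climbs, and check on independently coated batches that it levels off near 100%. Report any potency comparison together with its surface and MERO level.

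For later screening, twice the estimated LC99.9 serves as a provisional discriminating dose, and dividing it by 50 gives the coating strength in mg/ml. Diluent, volume and timings must then stay unchanged. Wild samples are tested beside susceptible controls and standard bottles. Surviving controls cast doubt on delivery, which topical application can help to check.

The expected magnitudes come from limited Anopheles evidence and may differ in Culex, so the laboratory's own curves take precedence. With no validated tile doses, formal resistance claims still require standard assays.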